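# Choosing an agent for salicylate CEST MRI

In chemical exchange saturation transfer (CEST) MRI, salicylate gives contrast at 9.6 ppm, while aspirin is silent until deacetylated. You might therefore expect injected aspirin to give a later signal that at best equals salicylate's. In mouse kidneys, however, intravenous aspirin DL-lysine gives about three times the contrast of equimolar sodium salicylate. Its contrast rises faster, and both agents peak at 30–40 minutes.

This advantage holds in healthy male mice at 11.7 T and the dose below. It isn't established for tumors, other organs, other doses, clinical field strengths or humans. Salicylate remains the right standard for phantoms.

One guess is that aspirin converts quickly and reaches tissue more readily because it binds albumin less strongly. Alternatively, the lysine could raise the signal by changing renal salicylate handling, pH or water relaxation. The choice between these two formulations for kidney imaging is the same either way.

## Procedure

1. For stronger mouse kidney contrast, use aspirin DL-lysine instead of sodium salicylate. Inject 100 µL of a 300 mM solution intravenously. This dose is high, equivalent to about 240 mg/kg of aspirin, and its tolerability isn't established, so monitor the animals for toxicity.

2. Start by imaging dynamically at ±9.6 ppm with 3 seconds of 6 µT saturation per image for about 70 minutes. Subtract the pre-injection baseline and smooth over about 20 images, accepting that this can hide brief delays. The protocol is working if kidney contrast rises clearly above baseline and peaks in the expected window while muscle stays flat.

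3. For another target tissue, compare equimolar aspirin DL-lysine, sodium salicylate, and salicylate plus DL-lysine. Image a few mice per group for at least 60 minutes.

## Making the choice

Run the comparison at the dose you intend to use. Aspirin gives dose-dependent contrast in breast tumor xenografts, so expect to lose roughly three quarters of that contrast if you halve the dose. Tumors with high and low cyclooxygenase expression reach similar contrast, so do not choose the agent on that basis.

If aspirin beats both salicylate formulations in your tissue, use aspirin. If adding lysine closes the gap, credit the formulation and use either lysine preparation. If plain sodium salicylate does at least as well, keep using it.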